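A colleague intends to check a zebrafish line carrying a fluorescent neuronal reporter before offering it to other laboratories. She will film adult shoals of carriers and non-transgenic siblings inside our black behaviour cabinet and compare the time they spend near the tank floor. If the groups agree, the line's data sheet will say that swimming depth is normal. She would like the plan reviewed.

Record both genotypes uncovered in the lit room as well as in the cabinet, keeping the tank and water depth identical. Enclosure can erase severe bottom-dwelling in nrxn2 mutants, and it brings out surface-dwelling in nrxn1 mutants. Wild types show no evident change, so well-behaved siblings cannot vouch for the cabinet. My own suspicion is that shelter eases the bottom-dwellers' anxiety. A reporter insertion may do nothing of the kind, but cabinet footage alone cannot establish that.

Start with about four fresh shoals of ten per genotype in each setting. Allow five minutes for settling, then film from the side for ten. Score the upper, middle and lower thirds, since a floor count can pass fish that crowd the surface.

Using shoals as replicates, estimate the carrier-minus-sibling difference in each setting and check whether it changes between them. Agree beforehand how large a difference would matter, and write "normal depth" only if the confidence intervals exclude it in both. I recommend holding the data sheet until it can carry both results.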